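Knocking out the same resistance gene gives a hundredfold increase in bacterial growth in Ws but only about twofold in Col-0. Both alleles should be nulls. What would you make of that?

My best bet is that Col-0 has backup resistance that Ws lacks, such as a second gene recognising the same effector. With AvrRps4, RRS1B/RPS4B provides recognition alongside RRS1/RPS4. Twofold alone could be assay noise.

- Compare both wild types and mutants using bacteria with and without the effector. If the Col-0 mutant still restricts only the effector-carrying strain, recognition remains. If both strains grow poorly, suspect stronger basal resistance.
- Check that the Col-0 allele really is null, since intronic or late insertions can leave functional product. Use RT-PCR across and on either side of the lesion, or test an independent deletion.
- Grow and infect at 22°C and 24°C. Temperature-sensitive backup, partly from Col-0's SNC1, can mask RPS4 loss at 22°C but fail at 24°C. This may not hold for your lab or gene, so compare both, checking that wild type stays resistant.

If recognition persists in a confirmed null, knock out the closest paralogue, or SNC1 if temperature matters. Without a candidate, cross the two mutants and map the remaining resistance in the F2.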